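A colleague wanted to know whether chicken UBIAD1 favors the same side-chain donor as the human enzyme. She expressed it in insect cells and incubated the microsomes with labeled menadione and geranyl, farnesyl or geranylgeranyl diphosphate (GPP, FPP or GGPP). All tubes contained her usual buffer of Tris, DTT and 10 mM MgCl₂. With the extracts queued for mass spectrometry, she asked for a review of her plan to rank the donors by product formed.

The ranking will describe the enzyme at 10 mM added magnesium, which may differ considerably from its behavior elsewhere. For human UBIAD1 in crude microsomes at roughly 100 nM donor, the supplement acts in opposite directions. MK-4 synthesis from GGPP is best without it and declines as it increases, whereas synthesis from GPP and FPP improves up to 30 mM. If the chicken protein shares that response, her buffer will favor the short donors and could suggest a species difference that does not exist.

Whether it does share the response needs testing. Reports are mixed even for the human protein, whose magnesium response and pH optimum can differ after purification. She should repeat the work as follows, with human microsomes alongside.

1. Make a starting buffer of 100 mM Tris-HCl, pH 8.5, and 1 mM DTT, leaving out divalent metal.
2. Combine 5 µg microsomal protein, 100 nM deuterated menadione and 100 nM donor in each 1 mL reaction.
3. Give each donor its own series of 0, 0.1, 1, 10 and 30 mM added MgCl₂. This is the essential change, and the zero must be included.
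4. Run mock-infected and DTT-free controls, expecting little product from either.
5. Incubate at 37 °C for three hours, quench with ethanol, add internal standard, extract into hexane and measure by LC-MS/MS.
6. Express any GGPP penalty as 1 − (rate with supplement / rate at zero). Retain magnesium only for donors that benefit.
7. Check pH over a range that includes 7.0 to 9.0, since the human microsomal optimum of 8.5–9.0 may not transfer.
8. Present one ranking in a common buffer and another at each donor's best conditions, stating the magnesium concentrations.

Activity in the zero tubes would not prove metal independence, because microsomes retain some Mg²⁺. That claim would require chelation and add-back.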